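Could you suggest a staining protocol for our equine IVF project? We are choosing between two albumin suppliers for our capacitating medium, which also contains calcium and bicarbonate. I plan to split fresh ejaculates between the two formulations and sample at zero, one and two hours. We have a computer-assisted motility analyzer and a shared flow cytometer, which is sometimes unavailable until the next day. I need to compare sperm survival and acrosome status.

Record viability with a fixable dye, fix, and break up clumps before acquisition. Your media make swimming sperm agglutinate, while dead ones tend to stay single. With live staining, gating or filtering removes the healthy clusters, so membrane integrity can read 20–30 points low and total acrosome reaction too high.

Do the staining incubations at room temperature in darkness.

1. At each time point, measure total motility on a separate aliquot.
2. Dilute about twentyfold into 1 mL of Dulbecco's PBS with calcium and magnesium, to one million sperm/mL.
3. Incubate with 1 µL of fixable red amine-reactive viability dye for 30 minutes.
4. Add 145 µL of 16% paraformaldehyde (2% final), and refrigerate for six hours at most. Staining and fixing come first because dispersal damages membranes.
5. Spin, resuspend in 1 mL of wash buffer (calcium- and magnesium-free PBS with 2 mg/mL BSA), and spin again.
6. Resuspend in 200 µL of 1% Triton X-100 for 10 minutes. This deliberately high concentration helps separate the cells.
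7. Add 800 µL of wash buffer, spin, and resuspend in 133 µL of Accumax.
8. Add 10 µL of FITC-PSA for 10 minutes, aiming for about 37.5 µg/mL final and confirming by titration.
9. Add 200 µL of Accumax and acquire.

For next-day runs, replace the fixative with wash buffer and refrigerate for up to 48 hours. A day in dye and fixative falsely raises acrosome reaction.

Dye-dim sperm were membrane-intact. Because the cells are permeabilized, PSA-dim sperm are reacted. Report intact, total reacted and live reacted percentages beside motility.

Finally, subtract percent motile from percent intact. If the result is more than a few points below zero, inspect for clumps. Evidence for this approach is limited to a few stallions and two hours of incubation, so validate it against motility before going longer.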